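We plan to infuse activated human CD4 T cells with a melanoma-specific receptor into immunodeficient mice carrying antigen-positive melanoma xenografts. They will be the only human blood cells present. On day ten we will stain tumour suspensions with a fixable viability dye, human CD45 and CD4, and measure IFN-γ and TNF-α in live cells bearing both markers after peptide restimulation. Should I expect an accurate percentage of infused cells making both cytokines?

Most people would worry about dead tumour cells soaking up antibody, but your viability gate deals with those.

I would look at the fact that a cell has to pass a yes-or-no identity test to enter your denominator. When some real members fail such a test, they are usually of a particular kind, and the remainder look more orthodox than the population is. Water laboratories meet this with Legionella pneumophila. For unknown reasons, some isolates grow without the supposedly essential cysteine and also fail the antibody test, so contamination goes uncounted.

Your identity test is CD4 staining, and I suspect that your percentage could read high. That direction comes from mouse cells of a single specificity, and human cells may behave differently.

In mouse melanoma, activated tumour-specific donors can yield a large CD4-negative population within a week. It has more granzyme and killing activity but less cytokine co-production, so a CD4 gate undercounts donors, hides cytotoxicity and flatters polyfunctionality. Use human CD45 as you would a congenic marker, setting its boundary on tumour-bearing mice given no cells, and split by CD4 afterwards. Measure the negative fraction without restimulation, and confirm that those cells are TCR-positive and CD8-negative. Then report co-production across all infused cells, with each subset alongside.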